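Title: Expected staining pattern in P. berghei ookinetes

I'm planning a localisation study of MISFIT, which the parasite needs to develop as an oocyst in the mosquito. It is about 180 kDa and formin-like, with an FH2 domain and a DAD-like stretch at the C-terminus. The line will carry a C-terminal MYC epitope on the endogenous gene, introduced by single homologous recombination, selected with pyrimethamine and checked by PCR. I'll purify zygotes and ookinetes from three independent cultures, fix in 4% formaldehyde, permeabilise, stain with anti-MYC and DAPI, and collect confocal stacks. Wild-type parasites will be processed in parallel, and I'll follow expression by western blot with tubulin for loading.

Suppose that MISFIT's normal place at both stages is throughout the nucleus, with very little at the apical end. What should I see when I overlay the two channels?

The signal starts at the endogenous locus, so tagged MISFIT should keep its normal promoter and timing, although insertion usually replaces the 3′ UTR and could alter abundance. At translation, MYC ends up beside the DAD-like stretch, where it might disturb regulation. However, the epitope is small, and it would have to disrupt nuclear import or retention to change the picture, which is unlikely. Normal oocyst formation would confirm function.

The tag could next be lost by proteolysis, leaving the protein invisible, but nothing suggests such processing, and a band near 180 kDa would show that full-length protein is present. Purification discards other cells without redistributing the protein. Formaldehyde should retain something this large, and ordinary detergent permeabilisation admits antibodies to the nucleus. Wild-type parasites will reveal any background, including apical staining.

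The overlay should therefore show anti-MYC signal coinciding with the DAPI-stained nucleus in both zygotes and ookinetes. It should fill the nuclear volume through the stack, perhaps extending slightly beyond the brightest DAPI because nucleoplasm also occupies DNA-poor regions. The cytoplasm and the ookinete's apical tip should be near background, and wild-type nuclei should show DAPI alone.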